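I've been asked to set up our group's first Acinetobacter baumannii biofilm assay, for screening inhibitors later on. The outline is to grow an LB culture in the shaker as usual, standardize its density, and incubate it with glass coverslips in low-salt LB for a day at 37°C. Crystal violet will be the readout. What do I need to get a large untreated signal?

The word that matters in that outline is "shaker". On glass at 24 hours, this species builds much more biofilm from a starter that has been left still. I might have trusted the density adjustment to cancel that out, but the gap remains at equal OD. With no earlier series to match, I have no reason to accept the weaker signal.

So I'll give the starter 24 hours in LB at 37°C with no agitation. It goes directly into low-salt LB at OD600 0.05, which takes a starter volume of 0.05 times the final volume over the measured OD. Coverslips will stand upright in 3 mL per well for 24 hours. Then I'll dry them, stain for 20 minutes with 0.04% crystal violet, wash well with distilled water, dissolve the dye in 33% acetic acid, and read at 600 nm.

The screen must never mix starter conditions. I'll specify the vessel, volume, age and mixing in the protocol, and draw each inhibitor and its control from the same static culture.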